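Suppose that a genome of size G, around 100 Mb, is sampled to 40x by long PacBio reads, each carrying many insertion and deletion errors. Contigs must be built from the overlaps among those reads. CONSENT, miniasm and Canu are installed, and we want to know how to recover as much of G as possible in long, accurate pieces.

Corrected reads still contain errors, and assemblers filter overlaps differently. Rejected overlaps can break contigs, while discarded reads can remove sequence. Success in miniasm therefore cannot guarantee success in Canu. This mechanism is unproven, but substituting CONSENT for Canu's correction can lower NGA50 more than tenfold and, on real reads, lose about G/3. Hence, give Canu raw reads. Since correction can also fragment miniasm assemblies, compare correcting first with polishing afterward. Small or simulated genomes can mislead, so rank whole pipelines on your real reads, checking contiguity, accuracy and length against G.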